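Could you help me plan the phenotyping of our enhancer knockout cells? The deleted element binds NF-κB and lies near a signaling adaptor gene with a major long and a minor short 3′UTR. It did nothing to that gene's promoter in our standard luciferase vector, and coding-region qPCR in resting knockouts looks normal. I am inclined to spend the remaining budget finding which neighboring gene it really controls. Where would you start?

Retest the adaptor gene before searching elsewhere. Enhancers sometimes promote cleavage at weak polyadenylation sites, although the evidence is limited. Your vector's strong SV40 site would obscure that, and coding-region qPCR pools the isoforms.

1. Compare native-promoter reporters, with and without enhancer, ending in either SV40 or only the proximal site's roughly 100 bp processing region. A proximal-only increase points to cleavage.
2. Measure total mRNA and the long-isoform/total ratio in parental and knockout cells, before and after NF-κB activation.

If deletion blocks an isoform switch, keep this target, even if protein barely changes.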